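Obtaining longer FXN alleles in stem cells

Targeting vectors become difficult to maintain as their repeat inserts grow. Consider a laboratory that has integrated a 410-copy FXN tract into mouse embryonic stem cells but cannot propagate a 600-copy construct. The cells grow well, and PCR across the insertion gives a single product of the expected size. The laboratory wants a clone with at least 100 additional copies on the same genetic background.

The tract can be extended in place with a single neighbouring double-strand break. Combine 120 pmol of wild-type Cas9 with 230 pmol of a guide cutting about 15 bp away, electroporate two million cells, and screen 200–300 colonies. Most retain their original length, while a few percent gain one or two hundred copies. A nickase appears safer, but although it expands C9orf72, no such effect has been detected at FXN or TCF4. Because support is limited and laboratories' findings differ, verify the frequency in a pilot before scaling up.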